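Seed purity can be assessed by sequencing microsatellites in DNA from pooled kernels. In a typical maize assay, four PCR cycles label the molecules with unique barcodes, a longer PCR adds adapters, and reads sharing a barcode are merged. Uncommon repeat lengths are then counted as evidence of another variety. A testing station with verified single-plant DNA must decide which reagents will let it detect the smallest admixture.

Sensitivity depends heavily on stutter, the products of strand slippage that usually lie one repeat below a true allele. Buying the most faithful polymerase reduces substitutions but gives no assurance about stutter. A processivity-enhancing binding domain is no guide either. SuperFi II and Phusion Hot Start II have both proofreading and such a domain, yet barcoding with the former can produce around twice the stutter.

The labelling reaction deserves attention first. Its enzyme can shape even raw reads more than the adapter enzyme does. Merging reads removes roughly two thirds of stutter, but an early slip can become its family's majority, so the poorer enzyme stays proportionally poorer.

The station should therefore barcode identical single-plant samples with each candidate and amplify them all with one adapter enzyme. For each locus, the stutter proportion is n−1 reads divided by all assigned reads, calculated before and after merging families of three or more. The lowest-stutter candidate with adequate on-target yield is then used to set thresholds. Phusion is a sensible starting point, but the evidence is confined to a few tetranucleotide loci, and maize repeats may behave differently.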